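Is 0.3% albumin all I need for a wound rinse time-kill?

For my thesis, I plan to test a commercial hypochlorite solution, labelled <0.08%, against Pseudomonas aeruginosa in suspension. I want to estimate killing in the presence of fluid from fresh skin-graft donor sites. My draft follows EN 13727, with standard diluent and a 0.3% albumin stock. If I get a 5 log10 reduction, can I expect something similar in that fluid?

You would probably be claiming roughly 3–5 log10 too much killing. That is how far the clean load overshoots for this kind of rinse, compared with acute exudate when each makes up a tenth of the mixture.

Switching to the dirty stock of 3% albumin plus 3% erythrocytes won't fix it. Its protein content looks like exudate's, but it gives too little killing. Use peptone broth together with your low albumin, which on average tracks acute exudate much better.

1. Make up 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride to a litre, at pH 7.2, and sterilize it. Don't correct the strength using a BCA protein assay, which reads far too low on peptone.
2. Prepare your Pseudomonas suspension in this broth wherever your draft says to use standard diluent. This is the change that matters.
3. Mix 0.5 mL of suspension with 0.5 mL of 3 g/L bovine serum albumin, with no red cells, and give it two minutes at room temperature.
4. Add 4 mL of your solution. The tube now holds 2 g/L peptone and 0.3 g/L albumin.
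5. Transfer samples into neutralizer at 1, 5 and 15 minutes and count the survivors. Calculate reductions from the starting count, allowing for the tenfold dilution of the suspension.

Expect the rinse still to kill, only more slowly than it would with albumin alone. Possibly peptides react with chlorine more readily than folded albumin does, or possibly the broth just supplies a middling quantity of organic material. The procedure is the same in either case.

Keep your conclusion to suspended cells in diluted acute exudate, since the match isn't established for neat fluid or biofilm. Write the method up as a modification of EN 13727, and run your time course with the broth.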